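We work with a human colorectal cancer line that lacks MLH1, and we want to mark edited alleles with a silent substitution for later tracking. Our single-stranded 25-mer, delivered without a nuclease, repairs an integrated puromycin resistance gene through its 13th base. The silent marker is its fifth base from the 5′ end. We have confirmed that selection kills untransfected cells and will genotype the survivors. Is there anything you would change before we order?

Yes, make linkages 5–6, 6–7 and 7–8 phosphorothioate, leaving the others unchanged. The 5′ arm of such an oligo appears to be cut internally after annealing, so cells can become resistant without gaining your marker. Three resistant bonds directly on the marker's 3′ side help keep it attached to the selected base. An end cap will not do this, and a block nearer the centre leaves a gap that can be cut. The evidence comes from mouse stem cells, so genotype colonies from protected and plain oligos to check the benefit in your line.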